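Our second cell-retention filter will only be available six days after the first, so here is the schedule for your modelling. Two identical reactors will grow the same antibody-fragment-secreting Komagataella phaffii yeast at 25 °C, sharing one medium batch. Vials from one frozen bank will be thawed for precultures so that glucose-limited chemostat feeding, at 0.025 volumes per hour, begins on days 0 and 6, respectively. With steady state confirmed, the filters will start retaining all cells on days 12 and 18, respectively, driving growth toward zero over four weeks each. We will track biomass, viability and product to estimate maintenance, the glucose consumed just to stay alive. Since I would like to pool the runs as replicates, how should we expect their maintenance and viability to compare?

Does the six-day delay change anything the yeast experience? The first culture feeds from day 0 to day 12 before retention, and the second from day 6 to day 18, so each gets twelve days. At 0.025 per hour, 288 hours gives 7.2 volume changes, or about ten generations. Both come from one frozen bank, so they enter retention at the same age, with equal opportunity to adapt or to accumulate cells that secrete less. Leftover batch medium falls below a tenth of a percent in each, and steady state will be confirmed anyway.

Could the shared medium create a difference by being six days older for the second run? Glucose and mineral salts are stable in sterile storage. Some vitamins decay slowly, but they are normally supplied in excess, and six days is small beside a forty-day run. I see no reason to expect the limiting nutrient to change.

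Might something imitate a change in maintenance? A leaking filter would remove biomass, making glucose spent on growth look like glucose spent on survival. Uncounted dead cells would do the opposite, lowering apparent consumption per cell. However, the filters retain all cells, viability is tracked, and product measurements allow secretion to be accounted for. None of these errors depends on the starting date.

Could agreement itself be misleading? Sharing a bank and medium means the runs won't capture variation between batches, but separate precultures and vessels still make them independent cultivations under these conditions. Maintenance may fall as growth approaches zero, so the reactors could differ on a given calendar day while following the same curve from the start of retention.

I expect, with good confidence, that the runs will give similar maintenance estimates and similar viability at equal times after retention begins, differing only by ordinary reactor and measurement variation. The stagger gives neither a systematic advantage, so go ahead with the schedule and pool them as two replicates.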